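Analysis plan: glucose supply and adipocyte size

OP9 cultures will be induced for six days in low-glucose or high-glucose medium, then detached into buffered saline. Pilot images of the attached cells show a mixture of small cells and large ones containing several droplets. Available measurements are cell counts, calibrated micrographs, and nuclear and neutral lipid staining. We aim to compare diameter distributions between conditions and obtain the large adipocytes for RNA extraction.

The decisive detail is that these are OP9 cells only six days into induction, which may never form a floating layer. We expect a pellet containing the entire developmental range, approximately 7–40 µm, with numerous cells beyond 35 µm. Treating it as progenitor waste would remove the population of interest. Buoyant adipocytes can be obtained from human marrow stromal, mouse ear mesenchymal and C3H10T1/2 cultures, but the cause of this variation is unresolved. No fraction will therefore be discarded unexamined.

1. A thoroughly mixed, uncentrifuged portion of each harvest will provide the reference distribution and the primary comparison between glucose conditions.

2. The remainder will be centrifuged gently. Pellet, supernatant and surface will each be imaged for nucleated cells rich in lipid.

3. Pellet counts and diameters will be compared with the reference after adjusting for volume, with cells above 30 µm reported separately. Support for pelleting is qualitative and does not guarantee full recovery. Any deficit will prompt a search of the upper fractions for intact cells and for free lipid indicating possible rupture.

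4. Maturity will be assigned jointly from diameter and droplet morphology, because a substantial share of small cells also stain.

5. If a floating layer appears, it will be harvested and washed. Pelleted adipocytes will be purified by deterministic lateral displacement, in which micropillars steer larger cells into a separate stream. We will allow for losing somewhat under a tenth of the large cells. Conventional fluorescence sorting is excluded because it can lose about half even at 10 psi.

6. The array will have 42 µm gaps and a one-fifteenth row shift, for an expected cutoff of 19 µm, to be calibrated with our cells. Input will be stirred and filtered. Output, diluted about fortyfold, will be concentrated by gentle centrifugation.

The recovery check will be repeated if we change the line, extend induction or adopt a denser medium.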